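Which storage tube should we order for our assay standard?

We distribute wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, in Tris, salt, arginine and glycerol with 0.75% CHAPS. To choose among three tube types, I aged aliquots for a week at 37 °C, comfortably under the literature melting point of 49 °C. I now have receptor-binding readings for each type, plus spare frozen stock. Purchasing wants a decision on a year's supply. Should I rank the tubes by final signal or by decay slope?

Neither ranking is dependable yet, because your standard probably began the week half unfolded. Its melting midpoint (Tm) is roughly 49 °C without detergent but only about 37 °C in your formulation. You could end up buying the tube that best suits unfolded protein, although you will be storing folded protein. Repeat the hold near 25 °C, as follows.

1. Prepare some spare stock in the complete formulation and some in matching buffer lacking CHAPS. Record tryptophan emission from 20 to 95 °C.

2. Plot the barycentric mean wavelength, which is the intensity-weighted average, against temperature. Tm is where the first transition is steepest. Also mark where that transition begins.

3. Choose a temperature below that beginning, normally 10–12 °C under the formulation's Tm. If you cannot get instrument time, use 25 °C.

4. Check the margin with the two-state unfolded fraction, 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. With an illustrative ΔH of 300,000 J/mol, a 5 °C margin leaves 13% unfolded and a 10 °C margin leaves 2%.

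5. Fill replicate tubes of each type. On days 0, 1, 3 and 7, measure binding relative to stock kept at −70 °C. A quick decline across all types suggests that the hold is still too warm. Good binding cannot replace the scan, because cooling may allow refolding, and an absence of aggregates does not establish folding either.

6. Rank the tubes by retained binding, using the time course to separate immediate adsorption from gradual loss. If they are indistinguishable, extend the hold or choose on price.

The evidence that CHAPS itself causes the 12 °C drop is indirect, and your paired scans will test it. Do not apply that correction to other standards or detergents. Shifts can go up or down, so each needs measuring.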